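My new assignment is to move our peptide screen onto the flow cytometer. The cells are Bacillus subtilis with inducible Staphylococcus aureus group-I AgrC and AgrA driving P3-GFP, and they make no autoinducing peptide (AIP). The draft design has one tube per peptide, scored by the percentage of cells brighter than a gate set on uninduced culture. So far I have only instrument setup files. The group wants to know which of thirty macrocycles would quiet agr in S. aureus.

The gate worries me, because basal AgrA activity could push induced cells past it without any peptide. Saturating AIP-I may add only another twofold. The larger problem is having one tube per peptide. In this host, the native inhibitor AIP-III gives roughly 70% of the cognate response, so I could discard useful compounds for glowing. That behavior belongs to the cells, and changing detectors won't remove it.

First, I'll run uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. My F will be mean single-cell fluorescence minus that of GFP-free cells. If vehicle is bright, I'll examine an AgrA-only strain and titrate the inducer, checking growth and inhibitor responses again.

Second, I'll run several known inhibitors alone. I expect AIP-II at or below vehicle, making it my specificity control, and AIP-III closer to AIP-I.

Third, I'll score each macrocycle alone as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), without clipping at zero. A score of one half or more could still belong to a native inhibitor.

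Fourth, and most important, every macrocycle gets a second tube containing a fixed dose of AIP-I as well. A drop relative to AIP-I alone keeps it on the list. If it also brightens cells by itself, I'll call it a partial agonist in this reporter.

Fifth, I'll rank by concentration series, since a single high dose can make quite different compounds look alike.

Sixth, I'll confirm the direction of the important effects in an S. aureus reporter. Bacillus carrying the whole operon won't do, because AIP-III can fail to inhibit there too.

Most compounds should keep their native direction, but the evidence comes from small panels, inducible plasmids and bulk readings at 24 hours. I'll pilot doses and sampling times on the cytometer with the controls before committing all thirty.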